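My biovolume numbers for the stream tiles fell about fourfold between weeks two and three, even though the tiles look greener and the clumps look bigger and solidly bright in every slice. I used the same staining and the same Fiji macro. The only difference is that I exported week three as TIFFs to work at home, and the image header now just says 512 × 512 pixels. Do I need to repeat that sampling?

Probably not. The export has lost the spatial calibration, so Fiji is almost certainly reporting voxels instead of µm³.

- Open the original week three files with Bio-Formats and rerun the macro.
- Alternatively, enter the pixel width, height and z step under Image > Properties. Use week two's values only if the objective, zoom, frame size and step matched.

To confirm, multiply those three dimensions. A voxel of about 4 µm³ or more would account for the drop.

The solidly bright clumps deserve a separate check, because the export may also have rescaled the contrast or converted to RGB. Compare histograms and slice counts with the originals. If those are saturated too, biovolume may be overestimated, so flag that week and lower the gain next time.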